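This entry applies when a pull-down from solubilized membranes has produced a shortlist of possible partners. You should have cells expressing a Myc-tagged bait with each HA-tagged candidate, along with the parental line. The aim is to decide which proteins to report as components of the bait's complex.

1. **Begin with native PAGE.** Solubilize crude membranes mildly and probe both tags, because shared migration is the primary evidence. If the bait complex disintegrates, this procedure is unsuitable.
2. **Run parental cells with each antibody.** Anti-HA background can mimic a large complex.
3. **Lower the detergent stepwise whenever a candidate's band is missing.** Extraction can dislodge one subunit from an otherwise intact assembly. Retagging, exclusion and downgrading must wait for this series.
4. **Immunoprecipitate both ways with negative controls.** Load about 1% of input, 3–10% of eluate for the captured protein, and the rest for its scarcer partner.
5. **Accept repeatable co-migration with specific recovery in either direction.** Demanding both directions can discard most real subunits. Record migration alone as provisional, and recovery alone after titration as association.
6. **Check uncertain cases by depleting a known subunit.** Compare native and denaturing blots, since assembly can fail while abundance holds steady. Published experience is mixed, so also confirm that established members of your complex pass these steps.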